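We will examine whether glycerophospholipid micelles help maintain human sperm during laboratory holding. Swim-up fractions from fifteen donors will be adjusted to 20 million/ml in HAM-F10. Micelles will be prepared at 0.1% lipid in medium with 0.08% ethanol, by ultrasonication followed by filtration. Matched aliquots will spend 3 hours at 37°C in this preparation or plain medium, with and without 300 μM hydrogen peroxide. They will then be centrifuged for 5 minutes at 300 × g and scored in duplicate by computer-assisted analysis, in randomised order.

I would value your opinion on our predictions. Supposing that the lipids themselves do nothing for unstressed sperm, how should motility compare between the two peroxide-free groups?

The two peroxide-free groups come from the same donors and share the same cell concentration, incubation, centrifugation and scoring. Any decline from three hours of holding or from the spin should affect both alike, and randomising the reading order prevents one group from consistently waiting longer.

Apart from the lipid, the micelle preparation contains ethanol that the plain medium lacks, so it is worth asking whether there is enough to change motility. At 0.08% by volume, the concentration is roughly 14 mM. Ethanol is a weak membrane perturbant, and clear acute effects on sperm movement would generally be expected at several times this level or more. Your concentration is also below the 0.1% commonly used as a vehicle in cell work. Over three hours, any effect is likely to be smaller than the few percentage points by which duplicate motility readings ordinarily differ, so it does not alter the prediction.

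Donors may differ considerably from one another, which makes the paired difference within each donor the useful measure. If the lipids do nothing for unstressed sperm, those fifteen differences should scatter around zero, even if both aliquots have slipped somewhat from their fresh swim-up values.

You should expect essentially the same total and progressive motility in the micelle and plain-medium groups.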